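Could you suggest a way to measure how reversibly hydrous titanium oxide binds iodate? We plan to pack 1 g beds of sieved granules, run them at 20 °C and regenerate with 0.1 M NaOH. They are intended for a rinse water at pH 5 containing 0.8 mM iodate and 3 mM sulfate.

Your water contains a second anion that can compete for the surface, which makes the choice of test solution important. Loading conditions can decide how tightly a solute binds, as well as how much binds.

For titanium oxide, I can only suspect that a strong, pure iodate stock would exaggerate permanent retention and lead you to reject a usable material. My reason is hydrous zirconium oxide. Its alkali-resistant iodate is neither a constant percentage nor a constant amount per gram. It appears after concentrated, pure loading and largely disappears with dilute feed containing sulfate, which probably blocks the sites responsible.

Load one fresh bed with your rinse water and another with pure 10 mM iodate at the same pH, each until effluent matches feed. Rinse briefly, strip identically and divide iodate released by iodate bound. Confirm shortfalls on the solid. A difference would show that loading matters here too, and either way you should design from the rinse-water result.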